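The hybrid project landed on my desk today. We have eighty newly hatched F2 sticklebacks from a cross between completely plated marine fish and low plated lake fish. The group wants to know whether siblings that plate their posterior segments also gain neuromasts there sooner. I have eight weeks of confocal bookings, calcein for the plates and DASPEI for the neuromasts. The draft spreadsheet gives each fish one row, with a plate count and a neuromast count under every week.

Filling that sheet would require restaining everyone with DASPEI, which reportedly makes stickleback neuromasts label unreliably. A confocal cannot recover dye that never went in. Missed organs could make a hybrid look lake-like, or mimic the normal disappearance of a plate's original neuromast. Good images in week one would prove nothing about week six.

Weekly calcein is fine for about two months, so I need two cohorts, and no fish in either gets DASPEI twice.

First, I will randomly assign sixteen fish to individual housing from one week after hatching. Their weekly routine is calcein alone, 0.2% for 10 minutes, then two washes and imaging under light anaesthesia.

Second, I will draw eight unused fish weekly from the other sixty-four. They get calcein, then 0.025% DASPEI for 15 minutes one or two days later. After rinsing and imaging, they leave the experiment. I must confirm on a spare that our confocal settings distinguish the dyes.

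Third, I will start at 6–7 mm and continue until plating finishes, adjusting dates from the sixteen. I will note lengths but sort by plate count, since plating starts at varying sizes. I also need ages, because an older hybrid may simply be low plated.

Fourth, I will score every segment. Any calcified sliver is a plate, and neuromasts are absent, midline only or off the midline. The plate ridge or adjacent neuromasts define that line, as the myoseptum would mislead me near the pectoral fin.

Finally, I will cross-tabulate the scores, expecting unplated posterior segments mostly to keep their neuromasts on the midline. Any sequence will be inferred across animals and will not show causation.

The staining problem is poorly documented and labs disagree, so it may not occur here. I will test it by taking spares through all eight weekly exposures alongside stage-matched siblings stained just once.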